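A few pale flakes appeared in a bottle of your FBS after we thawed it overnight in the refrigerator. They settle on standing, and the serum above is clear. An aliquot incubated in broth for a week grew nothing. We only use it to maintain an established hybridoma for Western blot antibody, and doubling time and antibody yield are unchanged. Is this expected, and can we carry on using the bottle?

Yes, this is expected, and you can carry on using the bottle. Pale flakes in thawed FBS are usually fibrin or lipoproteins that have come out of solution during freezing and thawing. Clear serum, a negative broth culture and unchanged growth and antibody yield give no reason to suspect contamination or loss of quality.

The flakes are harmless, but if you'd like to keep them out of your cultures:

1. Let them settle and pipette off the clear serum, or centrifuge it in sterile tubes at about 400 g for five minutes.
2. Add the clear serum to your medium as usual.
3. If you normally filter, pass the finished medium through a 0.2 µm membrane, since flakes in neat serum tend to clog filters.

Keep what you'll use within about a month at 2 to 8°C, and freeze the rest in aliquots at -20°C. With future bottles, swirling gently a few times during thawing helps reduce precipitation, as does avoiding repeated freezing or long periods at 37°C.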